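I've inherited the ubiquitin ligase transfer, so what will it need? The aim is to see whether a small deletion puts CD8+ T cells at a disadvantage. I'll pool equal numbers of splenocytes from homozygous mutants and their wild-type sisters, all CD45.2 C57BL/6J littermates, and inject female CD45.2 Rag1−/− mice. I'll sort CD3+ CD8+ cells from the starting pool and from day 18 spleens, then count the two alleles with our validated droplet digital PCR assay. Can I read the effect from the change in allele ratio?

The transfer I'd be wary of is one that tells donors apart by CD45.1 and CD45.2. Put wild-type C57BL/6J splenocytes of those two types into CD45.2 Rag1−/− mice at 1:1, and the day 18 spleen holds several times more CD45.1 than CD45.2 CD8+ cells, with CD4+ T and B cells still level. That design needs a matched group with two wild-type donors before a mutation gets the blame.

But my donors are CD45.2 sisters, and I'm identifying their cells by the deletion itself. Whether that skew comes from a reaction to the host's marker or from other genes separating the strains is unsettled, and I don't need the answer. Both my donors share the host's marker, and there is no second donor strain.

So the starting pool is my reference. For each recipient, I'll divide the mutant/wild-type allele ratio at harvest by the ratio in the sorted input and take log2. Zero will mean equal recovery, and −1 a twofold mutant disadvantage. I'll book the sorter and run the experiment as written.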